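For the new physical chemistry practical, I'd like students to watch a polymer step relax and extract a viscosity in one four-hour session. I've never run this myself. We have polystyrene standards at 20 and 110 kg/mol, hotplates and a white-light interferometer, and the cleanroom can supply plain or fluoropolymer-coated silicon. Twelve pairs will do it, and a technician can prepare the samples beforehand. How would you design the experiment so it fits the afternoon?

Use 20 kg/mol on plain silicon at about 140 °C. It levels in minutes, whereas 110 kg/mol is far slower and fluoropolymer adds slip and dewetting.

- Have the technician float a 400 nm film onto another, both annealed, and make spares because they crack easily.
- Allow 45 minutes for setup, two hours for measurements and the rest for fitting.
- Image after cumulative heating of 5, 10, 20 and 40 minutes, quenching on metal.
- Supply a fitting script assuming 30 mN/m. Width grows as time to the quarter power.

The interferometer is the bottleneck, so run about four pairs per session, or give each pair one time point and pool results. Pilot it first, checking surface temperatures. If substrate reflections distort profiles, use separate chips, gold-coated after heating.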